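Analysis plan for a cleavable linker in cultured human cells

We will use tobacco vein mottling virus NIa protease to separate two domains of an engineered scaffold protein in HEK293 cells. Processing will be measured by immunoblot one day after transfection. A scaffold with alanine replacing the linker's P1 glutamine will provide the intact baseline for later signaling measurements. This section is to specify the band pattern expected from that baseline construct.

We will test the baseline construct for fragments before assuming a single band. A P1 alanine leaves Arabidopsis EML2 cleavable by related proteases in leaves, so residual cutting is a risk here. Both scaffolds, tagged at each end, will be expressed with active and inactive protease in HEK293 cells. We will retain the mutant if it gives no fragments while wild type is well cut. If active protease alone produces fragments of roughly wild-type size, we will first try alanine at both P2 and P1, then retest before measuring signaling.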